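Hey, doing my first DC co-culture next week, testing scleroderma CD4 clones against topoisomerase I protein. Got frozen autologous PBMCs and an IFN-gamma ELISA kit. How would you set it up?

Make monocyte-derived DCs, load them while immature, then mature them before adding the clones. This takes about a week, so thaw soon. Isolate CD14 cells with beads and culture at 1 million/mL in RPMI with 5% human AB serum and 50 ng/mL each of GM-CSF and IL-4, feeding on day 3. Expect roughly 0.5 to 1 million DCs from 20 million PBMCs.

On day 5, collect the floating and loosely attached cells and plate 10,000 per well in a round-bottom 96-well plate. Add topoisomerase I at 1, 3 and 10 µg/mL, followed four to six hours later by 100 ng/mL LPS. The next day, wash gently twice and add 30,000 to 50,000 T cells in 200 µL without IL-2. Use clones at least 10 to 14 days after restimulation and rest them overnight without IL-2, since recently stimulated cells give high background and respond poorly.

Run triplicates, including clones with unloaded matured DCs, clones with DCs given a similarly produced irrelevant protein, loaded DCs alone and clones alone. Use PHA or anti-CD3 as the positive control, plus the cognate peptide if you know it. If you have cells to spare, test restriction with anti-HLA-DR and its isotype, each at 10 µg/mL, on both loaded and unloaded DCs.

Collect supernatants at 48 hours, freeze half, and assay neat and at 1:10, because clones can easily exceed the standard curve. I'd call a response positive if it rises with dose, reaches three times the irrelevant protein control and sits clearly within the kit's range. If peptide works but protein doesn't, try more protein or another prep. If even PHA gives little IFN-gamma, check viability and try IL-13 or CD154, since your clones may not be Th1.

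If a clone is quiet alone but gives a high, blockable signal on unloaded DCs, don't score it negative. The DCs may be presenting their own topoisomerase I, though it would take a knockdown to show that. Retest on monocytes or PBMCs, where a response to added protein may be easier to see.

If PBMCs are scarce or DC yield is poor, use 100,000 irradiated autologous PBMCs per well and leave the protein in throughout. It's less sensitive but often enough for clones, so keep a vial back.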